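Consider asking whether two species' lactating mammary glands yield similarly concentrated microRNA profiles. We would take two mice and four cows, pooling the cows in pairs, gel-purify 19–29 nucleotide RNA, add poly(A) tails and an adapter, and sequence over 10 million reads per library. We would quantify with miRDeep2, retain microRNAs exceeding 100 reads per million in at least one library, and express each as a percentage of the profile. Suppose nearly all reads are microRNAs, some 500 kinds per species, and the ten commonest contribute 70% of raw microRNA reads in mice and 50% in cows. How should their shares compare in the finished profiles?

If the finished profiles misled me despite good libraries, I would first suspect the abundance filter, because discarding rare microRNAs shrinks the denominator and inflates the remaining shares. How much could it remove? Each discarded microRNA contributes at most 100 reads per million, or 0.01%. Even 490 of them at that limit would total only about 5%, given that nearly all reads are microRNAs. That would lift 70% to about 74%, or 50% to about 53%. Most rare microRNAs lie far below the threshold, so my rough expectation is a loss nearer 1%. Neither amount could close a 20-point gap.

Pooling could also flatten the cow profiles, if paired animals had different dominant microRNAs. But they would need substantially different top tens to turn individual shares of 70% into a pooled 50%, which is unlikely for the same tissue in the same physiological state.

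Finally, tailing and adapter ligation favour some sequences, and sequencing depth cannot reveal that. Many abundant mammary microRNAs are conserved between these species and should be treated similarly, so I would describe the results as read shares without assuming that bias created the contrast. Any such bias is also already present in the raw figures.

I therefore expect the top ten to make up about 70–71% of the finished mouse profile and 50–51% of the cow profile. The mouse profile remains more concentrated, by about 20 percentage points.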